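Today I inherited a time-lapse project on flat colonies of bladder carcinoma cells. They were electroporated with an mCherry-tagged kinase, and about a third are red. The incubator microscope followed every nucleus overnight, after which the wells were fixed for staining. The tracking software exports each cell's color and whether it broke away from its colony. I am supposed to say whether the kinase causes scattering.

The export invites a red versus unlabeled comparison, but these cells share contacts and medium. If the kinase mainly loosens the cells around those expressing it, red cells will look comparatively stable even as the colony scatters more. I could get the direction wrong. What I need most is a baseline from wells that never received the kinase.

1. I will electroporate separate cultures with mCherry alone, matching colony size and the proportion of red cells.
2. At a fixed time, I will record every cell's color and whether it is interior, on the rim or detached.
3. I will compute D, the number detached over the number counted, for the whole population and for each color.
4. I will take D in kinase wells minus D in mCherry wells three times. All cells give the overall effect, unlabeled cells give the neighbor effect, and red cells give the effect in expressers, including whatever their neighbors do to them. Differences still work if no control cell leaves. Dividing one well's red-to-unlabeled ratio by another's would leave the original problem intact.
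5. I will repeat those subtractions for junctional E-cadherin, rim against rim and interior against interior, with identical exposures and no scaling to adjacent cells.
6. I will add vimentin and N-cadherin, because partly mesenchymal cells can keep E-cadherin. Colony area may barely change, so I will also measure circularity, 4π × area/perimeter², which drops as strands form.
7. Each independent electroporation will supply one set of differences, and their spread in a pilot will set the replicate number.

My report will lead with the overall effect and then say which cells carry it. Support for such neighbor responses is largely qualitative, and unlabeled cells could be faint or former expressers. Until I have mixed dye-marked, never-transfected cells into both conditions and scored them, I can only call a response in unlabeled cells consistent with an effect on neighbors.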